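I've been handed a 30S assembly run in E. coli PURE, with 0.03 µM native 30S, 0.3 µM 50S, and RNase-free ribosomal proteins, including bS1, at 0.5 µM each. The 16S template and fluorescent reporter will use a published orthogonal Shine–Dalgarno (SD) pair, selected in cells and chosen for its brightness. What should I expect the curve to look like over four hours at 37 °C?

Nuclease carried in with so many proteins would be most people's first worry, but these stocks are RNase-free. I'm less comfortable that the detector was picked for its response to the target, when it must also reject a close relative in the same mixture. A strong response says nothing about rejection, and a relative that is more active than the target can contribute much of the reading.

Here the relative is native 30S, ready to work immediately, while my subunits must assemble and will be less active when they do. With a silent reporter I'd expect a delay and then a rise. With a leaky one I'd get a rise even if assembly failed entirely, and I might take it for success.

I can't predict which I'll see. Leak from published SDs is undetectable in some hands and about 10% of normal expression in others, and the reason hasn't been tested. So I'll first give this reporter and a normal one to native and engineered subunits separately, in our PURE. I want native output from the candidate to be a tiny fraction of native output from the normal reporter, and far below what the matched subunits give.

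If it fails, I'll try complementing the standard strong SD and the native anti-SD, keeping them antiparallel and the start-codon spacing unchanged. That pair can discriminate better than brighter ones, with leak at a background of about 2%, subject to my own measurement. Its subunits also read ordinary messages, but one-sided orthogonality is enough for detection. I'll read a rising curve as assembly only when the same mixture without 16S template stays at background.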